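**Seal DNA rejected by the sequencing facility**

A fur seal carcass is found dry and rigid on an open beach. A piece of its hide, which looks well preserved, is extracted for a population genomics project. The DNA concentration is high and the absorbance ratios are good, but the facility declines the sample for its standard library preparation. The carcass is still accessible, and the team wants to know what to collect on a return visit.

**Likely cause:** The DNA may be fragmented. Concentration barely predicts integrity, so extracting more hide is unlikely to help. In mummified dolphins, frozen muscle can retain longer DNA than skin, probably because it is shielded from sunlight and weather.

**Confirm:** Run the rejected extract on an agarose gel. A low smear with little large DNA indicates fragmentation.

**Remedy:**

1. Cut deep muscle from the back.
2. Bag it and freeze it at −20 °C without ethanol. Muscle kept in room-temperature ethanol can give shorter fragments.
3. Collect enough for several extractions, because yields can be low and erratic. Processing extra should compensate, though this is untested.
4. Keep any additional hide in 96% ethanol for work that mainly needs quantity.
5. Check integrity, amount and purity separately against the facility's limits. Absorbance ratios are unreliable below about 20 ng/µL.

**Caution:** Findings in dolphins are limited and inconsistent between labs, and may not carry over to seals. Run hide and muscle extracts in neighbouring lanes before choosing. Long fragments could be microbial, so confirm the seal fraction by shallow sequencing.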